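Solids chosen merely to hold a sample can bind its contents, because numerous slight attractions add up.

Fish skin mucus is collected on absorbents and spun out for protein assays. Wipes lose the immune protein C5, gauze loses IgM antibody, and cotton loses both, probably by binding them. The liquid therefore reads low.

Vesicles are held on beads while electric pulses drive RNA into them. The beads take up RNA themselves, so the apparent cargo reads high. Covering them beforehand with carrier RNA lowers this background.

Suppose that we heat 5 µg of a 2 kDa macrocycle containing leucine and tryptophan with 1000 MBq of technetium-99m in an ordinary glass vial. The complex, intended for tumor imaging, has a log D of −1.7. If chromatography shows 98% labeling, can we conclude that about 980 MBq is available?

Here too, a trace of solute faces enough surface to deplete it.

- The vial matches the absorbent or beads.
- The peptide matches the protein or RNA.
- The chromatography sample matches the spun-out mucus, which omits whatever stayed behind.

The conclusion would therefore overstate the supply. Despite the log D, plain glass can hold over 80% of this kind of tracer, although the figure rests on limited evidence. Count the drained vial and the liquid, and multiply starting activity by recovery, purity and decay factor. To reduce the loss, try silanized glass with 15 µg, giving about 130 GBq/µmol. Unlike carrier RNA, excess peptide competes for the target, yet tumor uptake can be greatest at intermediate molar activity, so settle the amount by biodistribution.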